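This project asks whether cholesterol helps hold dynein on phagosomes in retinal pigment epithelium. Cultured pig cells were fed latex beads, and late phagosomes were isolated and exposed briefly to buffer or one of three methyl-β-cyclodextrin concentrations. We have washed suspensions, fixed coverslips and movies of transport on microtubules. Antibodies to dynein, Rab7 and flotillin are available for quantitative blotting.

The primary outcome will be dynein signal per phagosome. We will read each suspension's optical density at 600 nm, convert it with a bead calibration curve, and load identical bead counts. For each protein, retention will be the treated band divided by the buffer band, using exposures in the linear range.

Neither membrane marker will serve as a loading control unless it proves stable. On macrophage late phagosomes, extraction releases about half of both Rab7 and flotillin but leaves dynein in place, so either denominator would create an apparent twofold rise. Evidence from different laboratories is mixed and our cell type differs, so we will determine all three retentions ourselves and verify extraction with filipin.

A blinded analyst will trace confocal dynein intensity around at least 20 phagosomes per condition. A preserved mean with a reduced standard deviation will suggest that clusters have spread out.

Motile fraction and speed will be separate outcomes. We will not infer detachment from reduced movement, because a phagosome can stop while keeping all its motors.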